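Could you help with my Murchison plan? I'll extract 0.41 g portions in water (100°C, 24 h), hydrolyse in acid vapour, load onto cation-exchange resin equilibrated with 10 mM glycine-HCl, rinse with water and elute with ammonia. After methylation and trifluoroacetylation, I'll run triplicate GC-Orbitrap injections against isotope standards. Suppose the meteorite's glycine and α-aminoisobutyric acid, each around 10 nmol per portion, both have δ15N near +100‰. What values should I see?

You would expect both near +100‰, and trace contamination would normally lower that only modestly. Here, though, the equilibration buffer is itself glycine. Each millilitre contains 10 µmol, a thousand times your meteoritic amount. It binds to the resin, survives the water rinse and elutes with your sample in ammonia.

Your glycine will therefore show the reagent's δ15N, probably near 0‰, with excellent agreement between injections. No blank correction can rescue that much dilution. The buffer adds no α-aminoisobutyric acid, so that should still read near +100‰, provided the huge glycine peak doesn't overlap it. Before committing any meteorite, switch to fresh resin conditioned with HCl and water, and run a procedural blank.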